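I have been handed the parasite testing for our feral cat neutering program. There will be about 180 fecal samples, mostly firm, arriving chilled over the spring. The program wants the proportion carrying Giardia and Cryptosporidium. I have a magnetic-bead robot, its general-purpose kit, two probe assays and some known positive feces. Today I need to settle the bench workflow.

My biggest risk is false negatives. Loading cat feces directly could leave inhibitors in almost every eluate, and firm stool is no guarantee of a clean one. My instinct is to avoid washing away scarce DNA, but chloroform:methanol takes up lipids and should leave DNA with the solids. Gaining three or four cycles would mean roughly tenfold more apparent target.

I will homogenize each sample, weigh 100 mg into a chloroform-resistant tube, and add 1 mL of 2:1 chloroform:methanol in the hood. After mixing hard for 30 seconds and vortexing for 10, I will spin for 5 minutes at 2,000 rpm. Both liquids go into halogenated waste. All solids, including those at the interface, dry at 40°C for 10 minutes or until the solvent is gone, then enter the kit.

The evidence is narrow, so I will try split samples first. I want less delay of a spiked control relative to same-run water, with my known positives appearing at least as early. Later negatives that still delay the spike by over one cycle will need dilution or repurification.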